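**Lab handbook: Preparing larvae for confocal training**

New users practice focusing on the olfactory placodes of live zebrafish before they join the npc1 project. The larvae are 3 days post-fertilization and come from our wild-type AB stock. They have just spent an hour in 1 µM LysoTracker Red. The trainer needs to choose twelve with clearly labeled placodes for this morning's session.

Hastily borrowing our mutant-sorting routine would make well-stained larvae look like staining failures. That routine uses two hours in dye-free water because npc1 mutants initially barely outshine their siblings, and stand out only as sibling placodes fade. These larvae are all wild type, so proceed as usual.

1. Rinse three times, because free dye adds background.
2. Anesthetize in 0.16 mg/ml tricaine to keep the larvae still.
3. Pick twelve with bright placodes now, since there are no genotypes to separate.
4. Image promptly, because wild-type signal fades.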